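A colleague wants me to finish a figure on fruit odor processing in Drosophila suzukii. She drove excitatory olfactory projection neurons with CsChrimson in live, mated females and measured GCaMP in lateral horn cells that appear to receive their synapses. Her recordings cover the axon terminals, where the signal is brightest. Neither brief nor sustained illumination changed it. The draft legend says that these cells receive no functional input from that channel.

That legend could turn a suppressed pathway into an absent one. Inhibition in the living brain can cancel the detectable response however the light is patterned, so more saline recordings are unlikely to help.

I'll move the field of view to the dendrites at the contact, since an unmasked signal can be clear there and ambiguous in axons. After a drug-free run, I'll apply 150 µM picrotoxin together with 50 µM CGP54626 for 15 minutes and deliver identical stimulation with both still present. This blocks GABA-A, GABA-B and glutamate-gated chloride signaling. I'll test the mixture at 300 µM picrotoxin too. The recipe has a narrow evidence base, so I must see for myself how each dose behaves in suzukii.

Disinhibited cells become active on their own. Mated females without retinal therefore need the same drugs and light, and I'll believe only stimulus-locked activity that they lack. Such activity would justify writing "functional pathway, suppressed under our recording conditions," with both conditions plotted. If nothing emerges, the legend should say that the test was inconclusive.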